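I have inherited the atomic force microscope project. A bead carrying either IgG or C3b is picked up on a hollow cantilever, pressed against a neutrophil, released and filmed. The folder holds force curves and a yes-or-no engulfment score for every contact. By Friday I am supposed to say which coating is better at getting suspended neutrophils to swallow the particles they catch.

The cantilever imposes contact, much like pipette delivery, which can make C3b look as effective as IgG. Forced contact isn't the proven cause, but I can't assume these scores predict suspension uptake.

I'll shake cells with equally coated beads bearing an Atto647 oligonucleotide, staying below the uptake plateau. Then I'll chill, split, and give one half a complementary quencher strand to darken outside beads. Background-subtracted means across all neutrophils give Q (quenched) and U (unquenched), and the same ratio for free beads gives r. I'll rank by the internalized fraction, (Q/U − r)/(1 − r), within donors.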